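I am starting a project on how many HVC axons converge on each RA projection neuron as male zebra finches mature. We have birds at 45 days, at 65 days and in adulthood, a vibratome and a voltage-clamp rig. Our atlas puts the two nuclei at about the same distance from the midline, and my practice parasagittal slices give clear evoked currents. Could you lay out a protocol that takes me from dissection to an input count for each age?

Change the cutting plane first. The positions of two nuclei do not tell you the route of their axons, and a straight parasagittal slice can respond well despite losing many connections. Those losses directly lower your count.

1. Fix a ramp of about 26° to the vibratome stage.
2. Split the brain at the midline. Glue each hemisphere to the ramp dorsal side down, which is best read as medial face on the slope and dorsal edge downhill.
3. Cut at 300 µm. Keep the slice with the most RA, over 600 µm across, and the most incoming HVC fibers.
4. Stimulate the tract about 1 mm dorsal to RA. With an electrode array, you can select the most effective pair without disturbing the cell.
5. Record at −70 mV with fast inhibition blocked. Room temperature and 4 mM each of calcium and magnesium are suitable conditions.
6. Accept a current as maximal only when tripling the stimulus adds nothing.
7. Measure single-fiber currents from successful trials at intensities giving 25–75% failures.
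8. Validate the plane in pilot birds, because the evidence for this angle is thin. Cut one hemisphere flat and the other tilted. Larger maximal currents with similar single-fiber currents mean more surviving inputs. If you see no gain, check the tilt direction and try nearby angles.
9. Standardize the geometry before comparing ages, since unequal preservation can look like pruning.
10. Divide each cell's maximal current by the mean single-fiber current for its age. Cross-check against the inverse of the mean within-cell ratio of single-fiber to maximal current.

Expect roughly ten inputs in adults. Report counts as lower bounds that assume linear summation. If you later add LMAN inputs, use coronal slices and stimulate about 1 mm lateral to RA.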